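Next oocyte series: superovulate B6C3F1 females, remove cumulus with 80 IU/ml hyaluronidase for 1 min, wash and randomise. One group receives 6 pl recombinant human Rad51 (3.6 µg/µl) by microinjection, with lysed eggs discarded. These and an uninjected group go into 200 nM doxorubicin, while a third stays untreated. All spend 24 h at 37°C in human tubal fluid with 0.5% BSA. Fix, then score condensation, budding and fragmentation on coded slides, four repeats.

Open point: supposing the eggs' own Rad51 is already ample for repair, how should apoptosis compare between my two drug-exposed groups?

Only one drug-exposed group is pierced, so could injection itself shift doxorubicin sensitivity? Six picolitres is roughly 3% of an egg's volume, and 22 pg is roughly 0.1% of its protein. Lysed eggs are removed, and survivors reseal quickly compared with the 24 h exposure. These disturbances are unlikely to move the death rate much.

If endogenous Rad51 is already ample, adding more should not improve repair. I expect similar apoptosis in the injected and uninjected doxorubicin groups, with both showing more condensation, budding and fragmentation than untreated eggs. I'll compare the proportions within each of the four repeats and report the difference with its confidence interval.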